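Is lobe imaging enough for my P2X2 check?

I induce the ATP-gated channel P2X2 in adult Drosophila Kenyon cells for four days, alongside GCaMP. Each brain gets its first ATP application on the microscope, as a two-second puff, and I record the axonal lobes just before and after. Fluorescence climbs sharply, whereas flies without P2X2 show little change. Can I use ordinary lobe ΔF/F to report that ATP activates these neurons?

Yes, go ahead with lobe ΔF/F. Draw a region over the lobe, correct for movement and subtract background. Take F0 as the mean fluorescence before the puff, calculate (F − F0)/F0 and average over a fixed response window. Compare that value between P2X2 flies and your channel-free controls, treating each fly as one replicate.

Axonal calcium can become a poor guide when an introduced channel has been altering a neuron's electrical activity for days. With NaChBac in Kenyon cells, for example, lobe responses can settle back to normal while spiking is nearly gone, probably through local compensation. Checking that sort of manipulation takes spike counts against injected current.

Your channel has also been present for days, but it needs ATP to open, and you first supply that during the recording. There has been no prolonged drive for the cells to compensate for. You are comparing the same axons seconds apart, and your controls cover effects of the puff itself. Report the result as acute, ATP-evoked activation measured by axonal calcium.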